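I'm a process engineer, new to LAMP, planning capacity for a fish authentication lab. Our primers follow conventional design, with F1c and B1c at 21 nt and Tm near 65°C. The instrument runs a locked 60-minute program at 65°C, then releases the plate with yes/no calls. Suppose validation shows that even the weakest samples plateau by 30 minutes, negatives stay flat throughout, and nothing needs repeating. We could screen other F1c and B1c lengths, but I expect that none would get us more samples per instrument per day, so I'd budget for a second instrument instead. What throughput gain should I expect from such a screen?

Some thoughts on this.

Daily throughput is the number of samples per plate multiplied by the number of runs per day, less any repeats. A primer change has to move one of those terms to help.

Changing F1c and B1c length can alter how readily the loop structures form, so a screen might find a faster set even though the present design is conventional. However, the instrument holds the plate for 60 minutes regardless. A reaction that plateaus at 20 minutes occupies it for exactly as long as one that plateaus at 30, and the calls arrive at the same time.

Faster amplification could still matter if weak samples were missing the cutoff, but under the stated validation they finish with half the program to spare. Better specificity could matter if late false positives forced reruns, but the negatives stay flat and nothing is repeated. Primer length also does not change the number of wells, the controls required or the time taken to swap plates.

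The expected gain is therefore zero, with high confidence as long as the program stays locked and the validation reflects routine samples. Skip the screen, and budget for the second instrument if projected demand exceeds the capacity of the first.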